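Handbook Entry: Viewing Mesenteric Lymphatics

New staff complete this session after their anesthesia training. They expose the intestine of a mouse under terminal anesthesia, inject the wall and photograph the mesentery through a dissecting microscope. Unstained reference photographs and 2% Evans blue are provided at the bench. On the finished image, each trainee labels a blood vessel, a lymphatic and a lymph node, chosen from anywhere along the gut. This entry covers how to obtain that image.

Use the 2% Evans blue provided, in the usual way. Its tendency to spread causes trouble when a short segment must be matched to its own node, a task that calls for black Chinese calligraphy ink. Here the structures may come from anywhere along the gut, so wider staining simply offers more to label.

1. Fan out the mesentery and moisten it with warm saline, because drying damages the tissue and folds conceal vessels.
2. Focus and take an unstained picture, so that you can recognize what fills afterward.
3. Hold a 29G needle level with the wall, bevel up, and inject about 10 µl. Look for a small blister beneath the serosa, which shows that the dye has not gone into the lumen.
4. Watch for a few minutes, since the dye needs that long to drain. Do not swap in India ink or graphite for darker contrast, as they tend to remain in the blister.
5. Photograph and label the three structures. Following a blue channel into a node helps distinguish it from the red blood vessels alongside.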